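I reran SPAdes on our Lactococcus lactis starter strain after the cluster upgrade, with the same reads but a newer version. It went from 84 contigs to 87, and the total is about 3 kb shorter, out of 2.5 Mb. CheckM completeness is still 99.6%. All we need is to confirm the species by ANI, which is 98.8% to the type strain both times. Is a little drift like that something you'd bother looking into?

No, I wouldn't. Three contigs and 3 kb, about 0.1% of the genome, is ordinary drift between SPAdes versions, which handle repeats and short, low-coverage contigs slightly differently. Completeness is unchanged, and 98.8% ANI is comfortably above the 95 to 96% species boundary, so your identification stands.

Keep either assembly, record the SPAdes version, ANI tool and type strain accession with it, and report the strain as Lactococcus lactis.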